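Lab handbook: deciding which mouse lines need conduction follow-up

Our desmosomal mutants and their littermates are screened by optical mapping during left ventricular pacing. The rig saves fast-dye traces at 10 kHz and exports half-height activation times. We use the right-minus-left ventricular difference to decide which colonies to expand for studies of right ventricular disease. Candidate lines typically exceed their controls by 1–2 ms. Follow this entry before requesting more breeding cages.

1. Inspect minimally filtered right ventricular upstrokes, and mark every site where a steep rise gives way to a slow one. The extra phase probably comes from the septum behind the thin wall. It lifts the peak and delays half-height timing by about 2 ms, enough to imitate the entire phenotype.
2. Retime both ventricles in all animals at the Savitzky–Golay derivative maximum, because this cuts the error roughly in half. Use the narrowest stable window, and verify that the maximum sits on the first phase.
3. Repeat the genotype comparison and record both versions. Controls may not cancel the bias, since a mutation could alter wall thickness or activation order.
4. Hold the cage request if the lag coincides with marked sites. Even a surviving millisecond may be optical.
5. Confirm promising lines using the steepest downstroke of unipolar electrograms, which does not depend on fluorescence. The error sizes above have little validation, so measure ours by region and waveform, and do not deduct a standard amount.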